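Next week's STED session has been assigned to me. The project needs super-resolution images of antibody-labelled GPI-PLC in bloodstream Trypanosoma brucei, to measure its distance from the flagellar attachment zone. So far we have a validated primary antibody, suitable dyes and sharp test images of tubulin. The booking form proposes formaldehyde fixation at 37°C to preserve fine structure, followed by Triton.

Every real spot in these images will come from an antibody that reached its epitope. Fixation at 37°C can prevent that for GPI-PLC, seemingly by bonding the overlying variant surface glycoproteins into a Triton-resistant shell. Better resolution cannot recover missing label, and crisp tubulin doesn't rule this out.

I'll therefore cool the live cells with ice-cold buffer containing glucose, wash them at 4°C, and only afterwards fix at 0°C for 10 minutes in 3% formaldehyde. A fluorescent fusion will let me check whether chilling shifts the protein.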